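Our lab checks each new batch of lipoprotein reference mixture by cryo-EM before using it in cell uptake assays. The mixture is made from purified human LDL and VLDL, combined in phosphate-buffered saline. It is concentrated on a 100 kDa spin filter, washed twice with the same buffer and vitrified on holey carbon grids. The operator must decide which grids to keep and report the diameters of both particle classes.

LDL becomes hard to see when whole plasma is concentrated on this filter, because retained albumin, immunoglobulins and fibrinogen overlap it in the image. This mixture consists of purified lipoproteins in buffer, so that background is absent. Screen and measure both classes as usual.

1. Select thin vitreous ice with well-separated particles, because thick ice lowers contrast and crowding confuses outlines.
2. Record aligned pilot movies, starting at 0.55 nm pixels, −5 µm defocus and about 32 electrons/Å². These settings resolve bilayers, which distinguish any stray vesicles from lipoproteins.
3. Require distinct LDL at about 18–25 nm and VLDL at about 30–80 nm, since both should be visible here. If either is missing, investigate the grid or the batch.
4. Choose the number of images from the pilot counts, so that the scarcer class is adequately sampled.
5. Measure both classes, and compare automated picks with a hand-annotated subset to catch detection errors.
6. Report the diameters, but do not infer solution concentrations from counts, because particles can adhere to the carbon.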